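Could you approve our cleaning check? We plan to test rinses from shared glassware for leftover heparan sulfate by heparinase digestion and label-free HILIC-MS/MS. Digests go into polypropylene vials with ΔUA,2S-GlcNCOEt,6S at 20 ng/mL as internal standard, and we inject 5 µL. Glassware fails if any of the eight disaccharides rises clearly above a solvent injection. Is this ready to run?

Your rinses receive something that your blank doesn't: a fixed dose of a compound very like one you are hunting. Any signal that such an addition contributes stays put as the real material dwindles. In a clean sample it can be all that is left, and you are hoping for clean samples.

Your standard is just one CH₂ heavier than ΔUA,2S-GlcNAc,6S, and each injection carries about 0.17 pmol of it. Background in that disaccharide's channel would appear in every rinse but never in the solvent. You could fail spotless glassware, wash it, and fail it again.

This internal standard can set the detection floor for its nearest relative, which may need around 0.25 pmol when the other seven are measurable at a tenth of that. An N-acetyl impurity is a plausible reason, though unproven, and your lot may behave differently.

Before starting, inject solvent and replicate blanks containing only internal standard, ahead of any concentrated calibrant, and extract all eight disaccharides' transitions. Vary the spike to see whether any background follows it. Then use the smallest spike that gives precise areas, at the same final concentration in rinses and calibrants. Rewrite the failure rule so that a rinse must exceed the spiked blank's mean area ratio by 3.3 of its standard deviations, and confirm that limit with replicate low standards.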